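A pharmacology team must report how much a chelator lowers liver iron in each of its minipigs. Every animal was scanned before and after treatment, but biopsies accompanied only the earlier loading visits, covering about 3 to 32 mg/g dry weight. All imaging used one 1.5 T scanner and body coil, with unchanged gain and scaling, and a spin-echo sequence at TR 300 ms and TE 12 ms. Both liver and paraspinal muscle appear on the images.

Question 1. Which image measurement should underlie the reported reductions, and why?

Answer. The team should start with the undivided mean liver signal. A liver-to-muscle ratio is meant to cancel changes in scale, and a steady setup offers little to cancel. Meanwhile, muscle variability enters both the before and after estimates, where it can hide a real reduction or suggest a false one. The penalty is greatest at short TR with iron under roughly 34 mg/g. Weak muscle signal at short TR is a plausible but untested explanation.

Question 2. How does the team get from images to a percentage reduction?

Answer. On each central slice, it measures the mean, S, in about 10 × 10 mm of homogeneous liver free of vessels and artifacts, and records a matching muscle region. Using the biopsied visits, it fits ln(iron) = a + b × S, with S untransformed. Repeated visits call for a random effect for animal and a residual variance that varies with signal. Each scan then gives iron = exp(a + b × S), and the percentage reduction is 100 × (1 − iron after/iron before). Since b is negative, a liver that brightens has lost iron.

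Question 3. What must be checked before those reductions are believed?

Answer. Evidence favouring liver alone is narrow, and the size of its advantage is uncertain. The team should therefore fit the ratio in the same form and switch only if residual scatter is smaller within the relevant range. Equal rank correlations do not establish equal precision. Next, it should predict each animal from a fit that excludes that animal, plot percentage differences from biopsy, and treat changes comparable to those errors cautiously. Estimates outside the calibrated range should be flagged. Finally, phantom readings should confirm stability across treatment, because upward drift would mimic successful chelation. If the scale has shifted, a reference or relaxometry is needed.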